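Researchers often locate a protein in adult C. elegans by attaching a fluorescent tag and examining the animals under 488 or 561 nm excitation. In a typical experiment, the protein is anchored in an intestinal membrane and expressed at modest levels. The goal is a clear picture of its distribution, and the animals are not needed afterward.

**1. Why does the usual live imaging fall short?**

Autofluorescent gut granules obscure the tag.

**2. What works better?**

Add about 1 ml of 95°C water to rinsed, unanesthetized worms, then cool promptly. Use the shortest exposure that clears the granules, testing a few seconds to a minute. Autofluorescence nearly vanishes, while membrane-anchored reporters generally persist.

**3. What needs checking?**

Evidence is limited, so compare each reporter's brightness and pattern with live siblings at identical settings. Study soluble, peripheral membrane, nuclear interior and mitochondrial reporters, and lumen shape, in living worms.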